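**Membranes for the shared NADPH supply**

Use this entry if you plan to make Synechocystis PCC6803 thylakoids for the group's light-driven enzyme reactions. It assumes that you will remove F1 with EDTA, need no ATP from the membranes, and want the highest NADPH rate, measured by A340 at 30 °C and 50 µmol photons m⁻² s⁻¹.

1. **Have purified phycobilisomes ready.** EDTA alone improves the rate by only about a third and leaves almost none of these antennae.
2. **Detach F1 to uncouple the membranes.** Hold them at 20 µg chlorophyll/mL for one hour at 4 °C in 10 mM EDTA, 10 mM sodium phosphate (pH 7.5), 5% sucrose, 5% betaine and 5 mM ascorbate. Sonicate on ice (six 30-second bursts, 50% duty).
3. **Wash twice to clear the chelator.** Substitute 10 mM MgCl₂ for EDTA, spinning at 150,000 × g for one hour each time.
4. **Restore the antennae, because this roughly doubles the rate.** Per milliliter, combine 5 µg chlorophyll with phycobilisomes supplying 18 µg phycocyanin and 9 µg allophycocyanin. Leave for 20 minutes in the dark at room temperature, then pellet and discard the supernatant.
5. **Give unstripped controls antennae too.** They also benefit, so omitting this exaggerates the effect of stripping.
6. **Judge the batch only now.** Assay 5 µg chlorophyll/mL with 10 µM ferredoxin, 1 µM ferredoxin-NADP⁺ reductase and 2 mM NADP⁺, and write that rate on the tube.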